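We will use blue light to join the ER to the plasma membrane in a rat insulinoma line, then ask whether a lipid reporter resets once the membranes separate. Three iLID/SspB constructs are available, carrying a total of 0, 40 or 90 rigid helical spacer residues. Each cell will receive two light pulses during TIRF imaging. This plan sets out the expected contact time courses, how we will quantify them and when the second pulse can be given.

We expect the 90-residue construct to form contacts fastest, build the largest patches, release slowest and settle furthest above baseline. The spacerless construct should reverse best. Effective-concentration reasoning, in which a short tether holds its partners close and therefore longer, gives the wrong order. A common rest period could thus leave the long construct partly engaged at the second pulse, and we could mistake lingering contacts for an effect of gap width on lipids.

1. We will estimate each gap as the dimerizer's span plus 0.15 nm per helical residue, counting both membranes. This gives roughly 9, 15 and 23 nm.
2. We will match expression and illumination. Extra protein enlarges contacts much as a longer spacer does, while brighter light adds contacts and speeds both formation and recovery.
3. We will segment the plasma membrane partner by top-hat filtering and Otsu thresholding, excluding pre-existing intracellular puncta. The ER channel is unsuitable because ER structures resemble contacts.
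4. We will record area fraction A, mean size and density, since TIRF brightness also varies with the gap. Size should change with spacer length much more than number does.
5. We will fit formation to A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and recovery to A(t) = P + (A_peak − P)exp(−k_off·t), where A₀ is baseline and the plateau P is free. We will report both half-times, ln2/k, and the residual fraction, (P − A₀)/(A_peak − A₀).
6. We will follow recovery for tens of minutes with non-activating light, continuing until the plateau is demonstrably stable. Only cells back at baseline will receive a second pulse, and we will report how many fail to return.

The expected order rests on a few rigid lengths in cultured mammalian cells, so we will measure the effect's size in our line. Any residual will be described as lasting through the recording, without implying permanence.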